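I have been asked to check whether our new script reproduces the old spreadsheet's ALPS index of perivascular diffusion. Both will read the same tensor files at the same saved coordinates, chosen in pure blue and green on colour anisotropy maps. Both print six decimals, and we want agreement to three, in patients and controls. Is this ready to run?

Rounding would be the first worry, but six decimals are plenty. What makes me pause is a score that responds to something besides its target, which can bias comparisons. Height can flatter fungus-infected Arabidopsis families, probably because quick developers are less stunted even when heavily colonised.

Here, left–right crossing fibres can inflate ALPS despite pure colour, so biological comparisons call for a map that exposes them. To mislead me, though, they would have to differ between the things I am comparing. My two programs receive identical voxels. Any inflation enters both equally and cannot make correct calculations disagree.

The plan is ready. I will keep the saved coordinates, run both programs on every scan, and subtract the paired results to confirm agreement to three decimals.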